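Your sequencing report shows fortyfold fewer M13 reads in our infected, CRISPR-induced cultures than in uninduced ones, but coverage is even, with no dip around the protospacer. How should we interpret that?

That fits effective interference, and you needn't expect a dip. Cas3 is processive and M13 is small, so attacked genomes probably disappear quickly, leaving reads from intact molecules that haven't been targeted or are protected in virions.

However, neither the drop nor even coverage proves degradation. In type I-F at least, Cascade binding alone can suppress M13, which could give fewer genomes with the same flat profile. Provided the counts are normalised to host reads, I'd report fortyfold less M13 DNA and leave the mechanism open.

To distinguish these, compare active Cas3, nuclease-dead Cas3 and a non-targeting guide by qPCR on washed cells over the first hour of infection. If the reduction persists with dead Cas3, binding is sufficient, and degradation is better tested by transformation with a multicopy target plasmid, scored against Cascade alone. Also check your existing reads for PAM or seed mutations, which would identify the survivors as escapers.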